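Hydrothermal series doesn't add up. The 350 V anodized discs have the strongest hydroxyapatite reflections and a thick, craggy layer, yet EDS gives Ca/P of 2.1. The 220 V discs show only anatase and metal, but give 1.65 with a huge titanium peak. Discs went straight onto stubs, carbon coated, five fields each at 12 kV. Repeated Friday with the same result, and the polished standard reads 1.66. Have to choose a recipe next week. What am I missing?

You're probably missing that face-on EDS can misrank anodized coatings. At 220 V, it counts calcium and phosphorus in the anodic oxide, and the huge titanium peak and absent apatite reflections suggest that 1.65 is a coincidence. At 350 V, the craggy surface may inflate the ratio by several tenths, which a polished standard won't reveal. I'd choose 350 V on the diffraction evidence.

To check, polish resin-mounted cross-sections of both, giving flat surfaces where you can choose the depth. Run three line scans across each and average the outermost 2 µm (0.5 µm for thin coatings), excluding resin, voids and any inner layer. A ratio near 1.67 supports the diffraction.

The excess calcium could also be real, and wet polishing may remove some, so report both ratios and check your patterns for calcium titanate and calcite. If the section stays high, confirm by ICP on scraped material.

Before committing, try a tape test, since thick layers can flake. If it fails, try about 300 V.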